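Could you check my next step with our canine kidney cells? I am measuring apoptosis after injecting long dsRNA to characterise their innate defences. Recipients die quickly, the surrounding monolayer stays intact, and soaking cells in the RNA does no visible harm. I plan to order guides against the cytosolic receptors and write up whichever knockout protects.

You could end up crediting PKR alone for a death that two pathways produce. In HeLa, PKR depletes protective cFLIP, making otherwise harmless endosomal TRIF signalling lethal, even after injection. Your controls would miss this, so check it in dog cells.

Include TRIF and PKR/TRIF knockouts, block endosomal acidification, and watch hours 3 through 24. Most importantly, apply external poly I:C at 5 µg/ml and switch on drug-inducible PKR, singly and jointly. Suspect synergy if joint fractional survival is lower than the two separate survivals multiplied, then verify that it requires TRIF.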